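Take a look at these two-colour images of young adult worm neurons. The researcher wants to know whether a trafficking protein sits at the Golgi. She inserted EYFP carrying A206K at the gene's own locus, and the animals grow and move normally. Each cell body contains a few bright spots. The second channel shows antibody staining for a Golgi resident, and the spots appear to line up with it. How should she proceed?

Images like these arise when labelled molecules gather in one place and outshine the surrounding cytoplasm. Usually the protein takes the label there, but sometimes the label gathers on its own. In worm neuronal cell bodies, mNeonGreen can make largely immobile foci, even at single copy. Had she used it, we would ask for the tag alone and a second fluorophore, because lowering expression or switching ends could preserve the artefact.

Now notice what she inserted. EYFP with A206K is monomeric EYFP, which stays diffuse in these cells even when overexpressed. It is the tag we would have asked her to switch to, and it is already at the native locus. She has no reason to rebuild the strain.

So she goes ahead with ordinary colocalisation. She checks channel alignment and bleed-through, subtracts background from unsaturated images and measures the fraction of spots overlapping the Golgi stain in each animal. She compares that with randomised spot positions within the same cell bodies. If overlap consistently exceeds chance, she reports Golgi localisation.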